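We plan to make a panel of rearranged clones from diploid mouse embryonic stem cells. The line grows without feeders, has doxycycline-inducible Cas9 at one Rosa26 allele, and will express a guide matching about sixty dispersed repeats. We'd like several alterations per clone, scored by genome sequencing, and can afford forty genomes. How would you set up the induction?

You'll be collecting whatever grows out of a toxic treatment, and growth favours the cells that experience least of it. After a gene editor is delivered with a harsh reagent, for instance, the edited fraction can shrink, probably because lightly dosed neighbours multiply faster.

In your line, losing or silencing one Cas9 allele would end the damage. Prolonged doxycycline might therefore kill most of the culture while adding little to the survivors.

Diploid yeast cut at repeats offer a more specific hint. Most survivors of days of induction lack the Cas9 gene, yet they bear about three alterations each, as cells do after two to four hours. The cutting probably brings about the loss, so escape doesn't imply an intact genome. Whether stem cells do this needs checking, and neither the timing nor the count can be assumed.

Find out how soon Cas9 appears after induction, then compare a pulse just long enough to produce cutting with several days of exposure. Wash out the drug, measure colony survival, and test clones for both the gene and its inducibility. Sequence about eight per regimen, including Cas9-negative ones, and count the event that removed Cas9 separately. If longer treatment only lowers survival, build the panel with the pulse.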